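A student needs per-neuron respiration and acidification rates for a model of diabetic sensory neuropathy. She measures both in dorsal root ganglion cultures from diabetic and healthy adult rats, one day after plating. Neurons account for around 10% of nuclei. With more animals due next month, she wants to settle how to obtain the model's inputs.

**1. Should she assign most acidification to glia, or purify the neurons first?**

Neither is justified yet. Non-neuronal cells can contribute minimally to both rates in this preparation, probably because neurons are much bigger. An assumed glial correction could badly understate neuronal rates, while purification risks losing large neurons. Support is limited, so she should measure the contribution.

**2. How can she measure it?**

Soon after seeding bare plastic, she should repeatedly wash sister wells from both groups, removing the weakly adherent neurons. The next day, she assays all wells identically and counts cells with NeuN and DAPI, confirming that plenty of non-neuronal cells stayed. Using background-corrected rates, their share is (washed rate / mixed rate) × (mixed-well non-neuronal count / washed-well non-neuronal count). She calculates this for each readout, resting and stimulated.

**3. What goes into the model?**

If the share is small, she keeps the mixed cultures and enters mixed rate × (1 − share) / neuron count. This is approximate, because leftover neurons inflate the share and glia may behave differently alone. If the share could explain the diabetic difference, she should enrich the neurons.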